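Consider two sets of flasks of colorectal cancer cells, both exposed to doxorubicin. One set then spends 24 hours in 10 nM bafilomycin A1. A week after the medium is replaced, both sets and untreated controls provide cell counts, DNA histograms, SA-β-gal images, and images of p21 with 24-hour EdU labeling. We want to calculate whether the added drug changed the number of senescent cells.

First remove SA-β-gal from the definition. Ignoring background, blue cells = S × d, where S counts senescent cells and d is their chance of staining. Bafilomycin can hold d near zero for a week, so any score requiring blue collapses even with S unchanged.

Size, arrest and DNA measurements do not need that enzyme. Therefore estimate S as total cells × the fraction enlarged, p21-positive and EdU-negative, using untreated thresholds, and corroborate with counts above 4C. Evidence is mainly from one line, so validate against staining after doxorubicin alone.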